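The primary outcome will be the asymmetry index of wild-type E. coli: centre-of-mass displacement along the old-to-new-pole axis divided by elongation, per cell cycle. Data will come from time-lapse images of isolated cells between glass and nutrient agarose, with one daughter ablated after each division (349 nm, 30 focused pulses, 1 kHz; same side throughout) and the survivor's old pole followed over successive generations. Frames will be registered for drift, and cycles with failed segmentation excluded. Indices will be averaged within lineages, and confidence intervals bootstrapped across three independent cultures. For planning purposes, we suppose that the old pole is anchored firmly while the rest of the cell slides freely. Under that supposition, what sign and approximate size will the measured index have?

A rod of uniform width has its centre of mass midway between its poles. If the old pole stays fixed while the cell lengthens by ΔL, the new pole advances by ΔL and the centre by ΔL/2, in the direction defined as positive.

Ablating on the same side throughout deserves a check, because the dead sister always lies beside the survivor's new pole. Debris or local damage to the agarose could resist that pole's advance and mimic a difference in adhesion. To lower the index appreciably, however, this resistance would have to push the old pole backwards, which firm anchoring excludes. A growing cell is more likely to displace the remains or slide past them. Even a deflection of 20 degrees reduces the projected displacement by only roughly 10 to 15 per cent, depending on how the axis is defined. An obstacle could matter when interpreting a weak asymmetry in real data, but it cannot reverse this prediction.

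Drift registration could also erase the signal if it aligned each frame on the growing cell itself. Ordinary registration against stationary features avoids this, and residual errors of roughly 0.1 µm are small beside an expected displacement of roughly 1 µm per cycle.

The measured index should therefore be positive and close to +0.5, meaning that the centre moves towards the new pole by half the elongation. Symmetric sliding would give zero, and an anchored new pole would give −0.5.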